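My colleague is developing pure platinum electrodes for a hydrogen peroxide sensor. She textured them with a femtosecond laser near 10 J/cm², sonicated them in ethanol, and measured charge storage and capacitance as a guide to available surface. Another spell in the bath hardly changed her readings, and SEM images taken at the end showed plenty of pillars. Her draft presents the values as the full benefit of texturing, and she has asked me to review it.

The draft cannot yet support that claim, because the bath may have removed useful texture. On similarly processed Pt-10Ir, a single minute can break away pieces as large as 5–10 µm, lowering both readings while the pillars still look complete. Her final images cannot reveal what is missing. Her steady readings are also compatible with fragile features having broken off early.

Whether pure platinum behaves this way is untested, so she should check it. She should texture fresh electrodes and assign at least three each to sonication, a CO₂-snow jet and no cleaning. Most importantly, she should image identical locations before and after cleaning, at about 1,000×, 5,000× and 20,000×, and measure lost features. The spray should be just strong enough to clear nanoparticles. On the alloy, snow generally preserves more performance with similar stability, but still removes pieces up to 2–4 µm.

She should then run 45 voltammetry cycles in phosphate-buffered saline (−0.6 to 0.8 V against Ag/AgCl, 50 mV/s), image again, and choose among stable surfaces by charge storage and capacitance per area.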